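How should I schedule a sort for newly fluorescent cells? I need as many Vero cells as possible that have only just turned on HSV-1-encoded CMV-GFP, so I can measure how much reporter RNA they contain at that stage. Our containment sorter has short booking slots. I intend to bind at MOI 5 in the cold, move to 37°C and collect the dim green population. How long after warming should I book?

**Best answer:** Change the infection before choosing the slot. With your protocol, cells light up over upwards of three hours, and even the central half need roughly an hour. Whenever you sort, many will still be dark or already well past onset. Entering together does not make them express together.

The most useful change is to go straight from an hour's binding at 4°C to 39°C, and keep the cells there until harvest. This bunches the onsets around nearly the same median. Use MOI 20 as well, even though 5 infects almost everything. Dose alone does little for the central half, but 20 is where the temperature benefit is established for Vero cells with your promoter. Serum starvation adds no detectable synchrony under these conditions, so leave it out.

Photograph pilot wells every ten minutes to locate the busiest onset period, and carry a mock infection at 39°C for the same duration. Describe your RNA values as belonging to that temperature, because the CMV promoter responds to heat. Then book the sorter so that harvest falls just after the pilot's median onset.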